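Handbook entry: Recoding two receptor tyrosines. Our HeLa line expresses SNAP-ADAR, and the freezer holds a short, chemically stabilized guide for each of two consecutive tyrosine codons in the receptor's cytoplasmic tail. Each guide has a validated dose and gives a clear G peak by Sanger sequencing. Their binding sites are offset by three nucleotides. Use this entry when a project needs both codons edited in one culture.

These guides appear to leave the RNA after editing, while the edit stays, so overlapping guides can take turns.

1. Keep both guides, because overlap alone does not justify a dual-site design.
2. Transfect them in one mix at their validated doses, because staggering probably adds needless work.
3. Compare each site's G/(A+G) with its single-guide control, because the evidence for brief binding is thin. Match total dose with a non-overlapping, enzyme-recruiting guide, since guides share the editor.
4. Stagger or redesign only for a loss specific to the overlapping pair, which indicates interference.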